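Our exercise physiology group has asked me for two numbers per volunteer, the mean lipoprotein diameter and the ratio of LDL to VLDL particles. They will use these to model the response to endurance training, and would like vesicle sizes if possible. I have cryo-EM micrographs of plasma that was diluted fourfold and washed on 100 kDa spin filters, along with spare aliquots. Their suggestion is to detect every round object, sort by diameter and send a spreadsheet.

Both numbers depend on my seeing LDL as reliably as VLDL, and in these images I will not. The filter keeps immunoglobulins, fibrinogen and part of the albumin even after washing. Everything in the ice is superimposed, so that protein obscures LDL while VLDL still shows. My ratio would come out too low and my mean diameter too high. The model could then mistake a change in background for a training effect.

My first step is therefore to split the job by target. I will send aliquots for NMR to get the lipoprotein numbers and sizes. If the group wants LDL images, I will pilot density ultracentrifugation. For clearer VLDL and vesicles I will use a 35 nm size exclusion column, but that cannot rescue the ratio, since it depletes LDL and HDL along with the background.

Next I will confirm that pilot images resolve bilayers, starting from aligned direct-detector movies at 0.55 nm per pixel, −5 µm defocus and about 32 electrons/Å².

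I will keep existing micrographs from grids with thin vitreous ice and discernible VLDL, seen as filled 30–80 nm spheres with no bilayer. Grain is normal, objects of 18–25 nm remain putative, and I expect only the odd vesicle near 50 nm. Pilot counts will tell me what frequency to require and how many images I need.

Then I will automate the visible classes. For vesicles, I will train on bilayers using liposomes, since whole-particle models miss scarce large ones, and take diameters with a Hough circle transform, which handles partial rings and rejects carbon edges.

Last, I will check predictions against my own annotations for each preparation. The spreadsheet will warn that carbon adhesion distorts counts and that vesicles over 200 nm may flatten.

I cannot apply a correction factor, because the masking evidence is qualitative and the missed fraction unknown. I can check for masking here by comparing equal amounts of purified LDL in buffer and in our filtered plasma.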